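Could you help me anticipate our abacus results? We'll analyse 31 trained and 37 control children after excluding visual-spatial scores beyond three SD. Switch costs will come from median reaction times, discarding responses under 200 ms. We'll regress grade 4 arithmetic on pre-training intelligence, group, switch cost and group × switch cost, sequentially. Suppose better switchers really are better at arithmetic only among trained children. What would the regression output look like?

A child working through the switching task will sometimes anticipate, drift off or hesitate after an error. The 200 ms cutoff removes anticipations, and medians blunt occasional lapses, so the score should mostly reflect time spent following the rules. Better switching means a smaller cost, making the expected relationship with arithmetic negative.

A child who tires or loses the rule for a whole block is different, and could pass the visual-spatial screen with an extreme switch cost. To create or erase an interaction, however, that child would need both an extreme cost and an arithmetic score well off the group's line. Nothing here suggests such a case, and the relationship is real by supposition. Refitting with each child omitted would reveal any such dependence.

Precision matters more. With 31 and 37 children, the difference between Fisher-transformed correlations has a standard error of roughly 0.26. A trained correlation of −0.5 against zero in controls would just reach significance, whereas −0.3 would usually be missed. This affects the p-value without changing the expected pattern.

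The output should therefore show intelligence entering first, probably positively, and group adding variance if trained children score higher. Switch cost, entered third, should have a diluted negative slope that may not be significant. The final step should add a negative group × switch cost coefficient, with controls coded 0 and trained children 1. In that model, the switch cost coefficient becomes the control slope and falls to about zero, while its sum with the interaction gives the negative trained slope. With cost centred, the group coefficient is the adjusted advantage at average cost. For a trained correlation near −0.5, rough expectations are an R² increase of 0.05 and an F(1, 63) of 4 to 5. The plot would show a descending line for trained children and a flat one for controls.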